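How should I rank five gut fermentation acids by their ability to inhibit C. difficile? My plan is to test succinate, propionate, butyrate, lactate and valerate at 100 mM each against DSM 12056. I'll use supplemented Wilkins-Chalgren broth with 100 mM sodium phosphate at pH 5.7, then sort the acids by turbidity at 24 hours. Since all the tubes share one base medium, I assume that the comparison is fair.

The turbidity you get with an acid can depend on the buffer around it, and the dependence differs between acids. In your system, succinate goes from harmless to removing about three quarters of the growth when 100 mM phosphate is present. Propionate goes from substantial to nearly total inhibition. Phosphate is also associated with lower turbidity alongside your other three acids. Meanwhile, the phosphate-only tube grows normally and gives no warning. A shared medium therefore doesn't guarantee a fair ranking.

Here is what I would run.

1. Lay out a grid of six treatments, your five acids and no acid, against 0, 10, 50 and 100 mM phosphate. Set each finished medium to pH 5.7 and replicate it.
2. Add all six treatments with NaCl standing in for the 100 mM phosphate. At this pH, roughly 120 mM NaCl gives the same ionic strength. Don't equalize sodium across the tubes instead, as doubly charged ions would leave ionic strength unequal. Nobody has pinned the interaction on salt, but this comparison guides the fix.
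3. Read pH at the beginning and end. A poorly buffered culture that drifts can land in the wrong place in your ranking.
4. Score inhibition as 1 − (turbidity with acid ÷ turbidity without acid), using blank-corrected readings from the same phosphate or NaCl level.
5. Follow each acid's score across the grid. You could keep the strong buffer if growth were normal and the scores steady, but expect succinate and propionate to shift.
6. Once pH differences are excluded, try the lowest phosphate level that stays within about 0.2–0.3 pH units. Whether 10–50 mM can do the job is still unsettled, so check the pH and the scores there.
7. If scores remain shifted, test NaCl matched to that lower level. Reduce total salt if it shifts them too, and replace phosphate if it doesn't.

Rank all five acids in one medium that holds pH without moving their scores, and state its buffer concentration with the ranking.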